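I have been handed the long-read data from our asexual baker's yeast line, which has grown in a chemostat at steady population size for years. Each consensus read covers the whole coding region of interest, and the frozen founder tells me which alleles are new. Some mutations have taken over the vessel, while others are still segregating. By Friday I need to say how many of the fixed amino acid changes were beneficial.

I should keep every unfixed variant at or above 15% if hitchhiking dominates. Without recombination, sweeps fix mildly harmful mutations. High-frequency variants record that relaxed constraint, so stopping at 75% tends to inflate adaptation.

I'll calculate a = kA − kS × PA/(PS + 1), with k counting fixations, P retained polymorphisms, A non-synonymous and S synonymous.

First I'll diagnose the regime. Given sweeps, a clearly higher A/S ratio below 15% than at 15–75% suggests hitchhiking. If competing beneficial clones dominate instead, I'll use 15–75%. Under background selection, either window could badly underestimate.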